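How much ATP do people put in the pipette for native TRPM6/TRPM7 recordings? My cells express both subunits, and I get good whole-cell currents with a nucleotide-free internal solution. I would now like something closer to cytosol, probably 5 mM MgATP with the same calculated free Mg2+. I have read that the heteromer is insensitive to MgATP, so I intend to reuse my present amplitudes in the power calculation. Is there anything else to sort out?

Reusing those amplitudes could overestimate your current about threefold and leave the experiment underpowered. The insensitivity you read about concerns overexpressed channels. Native protection is partial, with an IC50 near 3.2 mM in mouse trophoblast stem cells, against 1.5 mM when they lack TRPM6. Equal free Mg2+ does not remove this inhibition.

Multiply your nucleotide-free amplitude by 1 / (1 + ([MgATP]/3.2)^1.8), with MgATP in mM. That leaves roughly 90% at 1 mM, 70% at 2 mM, half at 3 mM and 30% at 5 mM.

Then choose according to your aim. Cytosolic levels run from about 2 to 7 mM, so 5 mM is fine if you accept a small current, while 2 mM preserves much more. For studying relief from inhibition, stay near the IC50.

The curve rests on one cell type, and cells with little TRPM6 may keep only a tenth at 5 mM. Test yours by interleaving the old and new solutions and comparing fully developed currents at +80 mV, at around 400 seconds. Fit your own curve if the ratio disagrees, and base the power calculation on the amplitude and variance in the new solution.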